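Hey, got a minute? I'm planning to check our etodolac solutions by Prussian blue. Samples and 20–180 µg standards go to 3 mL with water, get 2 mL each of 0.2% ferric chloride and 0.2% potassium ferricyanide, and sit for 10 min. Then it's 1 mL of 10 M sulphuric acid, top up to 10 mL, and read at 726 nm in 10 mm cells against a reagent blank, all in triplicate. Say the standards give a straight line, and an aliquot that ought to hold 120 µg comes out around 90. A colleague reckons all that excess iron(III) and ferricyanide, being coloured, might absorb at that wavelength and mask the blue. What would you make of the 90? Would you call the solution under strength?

A result of 90 µg against an expected 120 µg is a 25% shortfall, so any alternative explanation has to remove a quarter of the sample's signal while sparing the standards.

The excess reagents are certainly coloured, but they look yellow because they absorb violet and blue light. Ferricyanide peaks near 420 nm, and acidified iron(III) absorbs mainly in the ultraviolet, so neither contributes appreciably at 726 nm. Absorbances also add, which means a background cannot hide the blue unless it is high enough to push the instrument beyond its linear range. Whatever small background exists, including any blue formed by the reagents alone, is subtracted by the blank and shared by the standards. A straight calibration up to 180 µg also shows that neither the instrument nor the reagent supply is limiting at 120 µg.

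A difference between samples and standards could matter more. A strong iron chelator or a concentrated buffer present only in the samples could suppress colour development. However, 2 mL of 0.2% ferric chloride supplies roughly 15 to 25 µmol of iron, depending on the hydrate, against about 0.4 µmol of etodolac. A trace contaminant would therefore be unlikely to cost a quarter of the colour, and nothing described suggests a substantial additive. A spike recovery would be useful only if the solutions contain such a vehicle.

The 90 µg should be taken as a real low result. It lies well within the calibrated range, and reagent colour cannot explain it. The solution is under strength, at about 75% of its nominal concentration, and the places to look for the cause are its weighing, dissolution, dilution and storage.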